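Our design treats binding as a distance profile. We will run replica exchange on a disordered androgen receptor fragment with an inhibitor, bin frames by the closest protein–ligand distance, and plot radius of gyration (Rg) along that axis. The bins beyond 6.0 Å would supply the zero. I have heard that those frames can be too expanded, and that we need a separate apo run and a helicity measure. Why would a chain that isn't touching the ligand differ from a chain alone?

At equilibrium, a noninteracting chain should not differ, and why it does in these simulations is unsettled. Ligands may prefer compact shapes, with binding timescales leaving extended ones enriched among unbound frames. Alternatively, slow sampling may offset the runs, making a single apo run unreliable too.

The consequence follows either way. Write B, U and A for mean bound, unbound and apo Rg. Your distant bins are the unbound frames, so your profile measures

B − U = (B − A) − (U − A).

In this fragment, U exceeds A by about 1 Å. You therefore see compaction even when B equals A, and only a separate apo run separates the terms.

Now write any mean as Σpᵢrᵢ, over states with populations pᵢ and sizes rᵢ. Population can move from compact coils to equally compact helices without altering that sum, so size alone can miss a structural effect.

Run apo with the same protocol and similar length, and compare B, U and A with blocking errors. Expect U above A, in which case report both and try longer runs or repeats before claiming a size change. Zero the profile on A, and compare bound and apo compact helical populations on a free energy surface of Rg against helicity.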